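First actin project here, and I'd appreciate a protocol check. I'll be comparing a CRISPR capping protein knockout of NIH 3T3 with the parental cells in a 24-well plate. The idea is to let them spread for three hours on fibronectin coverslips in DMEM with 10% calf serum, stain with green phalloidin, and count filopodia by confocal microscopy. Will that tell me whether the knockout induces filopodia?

Plating on fibronectin is the standard way to image fibroblasts, but with this knockout it hides the thing you want to count. NIH 3T3 cells lacking capping protein become packed with stress fibers on fibronectin and make more and bigger focal adhesions than their parents, without the burst of filopodia. On bare glass or poly-L-lysine, the same cells make lots of filopodia. With fibronectin only, you could do everything neatly and still wrongly decide that the knockout doesn't induce them.

The change that matters most is adding a weakly adhesive surface:

1. Coat half your coverslips with 20 µg/mL fibronectin for one hour. Leave the others as clean glass, or coat them with poly-L-lysine.

2. Seed each line on each surface, giving four conditions. You need parental cells on the new surface too, or you can't separate the effect of the knockout from the effect of the surface.

3. Keep your 10% serum and three-hour spreading time in every well.

4. Wash and fix gently. The knockouts stick poorly to glass and poly-L-lysine, so pipette slowly down the wall of the well and skip the vacuum aspirator.

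5. Stain everything with phalloidin together, and image with the same confocal settings.

6. Take short movies of live cells in a matching glass-bottom dish. Weakly attached cells can leave retraction fibers that resemble filopodia, and watching the projections grow outward tells you which you have.

7. Count filopodia per cell by the same criteria throughout, and compare knockout with parental within each surface. Repeat with independent platings.

Expect a clear knockout excess on the weakly adhesive surface and little or none on fibronectin. One clear positive is enough. Show both comparisons, and write the surface into your claim, as in "loss of capping protein induces filopodia on bare glass."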